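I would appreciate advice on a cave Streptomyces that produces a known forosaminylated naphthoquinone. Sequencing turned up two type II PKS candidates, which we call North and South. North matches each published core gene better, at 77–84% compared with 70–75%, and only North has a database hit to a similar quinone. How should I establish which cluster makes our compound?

Core PKS genes reveal ancestry more than final structure, so South could be your producer despite its lower scores and missing hit. Locate the forosamine genes by genome-wide tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS. If they group in South with a glycosyltransferase and a complete minimal PKS, hypothesize that South makes both backbone and sugar. Give North a role only if a function is missing or experiments require it. Results elsewhere are mixed, so check by deleting the chosen ketosynthase, looking for product loss, and complementing the mutant.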